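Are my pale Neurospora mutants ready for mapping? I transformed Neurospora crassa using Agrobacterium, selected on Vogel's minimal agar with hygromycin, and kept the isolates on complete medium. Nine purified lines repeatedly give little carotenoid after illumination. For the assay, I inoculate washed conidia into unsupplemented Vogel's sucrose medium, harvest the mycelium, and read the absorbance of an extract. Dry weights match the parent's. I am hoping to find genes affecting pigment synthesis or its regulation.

Yes, they are ready. Low output can mislead when a mutant needs a nutrient that the assay medium lacks. Such strains sometimes get through minimal selection, perhaps fed by nearby hyphae or bacteria, and then score as hits because they hardly grow. Your dry weights settle that question. Purified lines that reach parental biomass from washed conidia in unsupplemented medium are not starving, so you can read your result as less pigment per unit of mycelium.

Check insertion copy number, recover the T-DNA flanks by inverse PCR or genome sequencing, and verify the junctions. Compare the positions with the known albino genes and the white collar light-response genes first, since these are obvious candidates for a pale phenotype.

Next, cross each line to a wild type of the opposite mating type and see whether paleness segregates with hygromycin resistance. For linked insertions, restore an intact copy of the gene or examine an independent deletion. Repeat the extraction under identical illumination, with the parent included, before you assign the gene a role.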